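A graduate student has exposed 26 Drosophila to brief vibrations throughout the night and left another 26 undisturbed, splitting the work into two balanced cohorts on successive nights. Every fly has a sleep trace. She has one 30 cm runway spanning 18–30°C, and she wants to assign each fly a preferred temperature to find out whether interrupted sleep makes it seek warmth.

A reading can be written as baseline preference + treatment effect + time-of-day shift + settling error + noise.

Trial length t controls two of these terms. Settling error shrinks as the fly explores, but for a solitary fly it is already small at about three minutes. Waiting ten or twenty, or tracking the path, gains little.

The time-of-day shift grows with the session, which lasts N(t + h) for N flies and handling time h. With N = 26 and h = 1.5 minutes, t = 20 takes over nine hours. Later flies then read warmer, while recovery sleep erodes the treatment effect. Setting t = 3 takes 117 minutes.

The best trial is thus the shortest that allows settling. She should release each fly alone, wait three minutes and take one temperature reading where it sits. She should use the same two-hour window daily, interleave the groups and stagger the vibrations to match recovery time.

The three-minute figure rests on sparse evidence, so she should first confirm that readings at 3, 10 and 20 minutes differ by much less than her expected 1–2°C effect.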